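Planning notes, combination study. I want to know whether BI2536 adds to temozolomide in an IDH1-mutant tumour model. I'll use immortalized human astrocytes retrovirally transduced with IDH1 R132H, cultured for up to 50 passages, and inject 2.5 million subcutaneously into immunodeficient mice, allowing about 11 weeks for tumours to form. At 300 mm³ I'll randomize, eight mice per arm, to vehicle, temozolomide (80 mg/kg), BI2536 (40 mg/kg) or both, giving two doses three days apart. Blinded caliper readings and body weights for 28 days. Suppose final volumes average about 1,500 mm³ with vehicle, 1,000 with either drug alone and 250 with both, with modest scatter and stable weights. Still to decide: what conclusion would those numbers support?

Up to 50 passages and an 11-week latency leave room for the cells to acquire other changes. Could that create a false combination effect? It would have to favour one arm, and I'm randomizing established tumours at the same size, so all four arms share that history. It doesn't affect this comparison.

Each drug alone leaves 1,000/1,500, or two-thirds, of the vehicle volume. If they acted independently, I'd expect about four-ninths, or roughly 670 mm³. Even subtracting both 500 mm³ reductions outright would leave 500 mm³. The observed 250 mm³ is below both predictions and slightly below the starting 300 mm³, while either single drug lets tumours more than triple. With eight mice per arm and modest scatter, that should be a clear difference, which I'll quantify with the interaction term on log volumes. Stable weights argue against general sickness slowing growth.

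These numbers would support the conclusion that BI2536 adds substantially to temozolomide in this model, with a greater-than-additive effect at these doses, no net tumour growth at day 28 and no evident gross toxicity.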